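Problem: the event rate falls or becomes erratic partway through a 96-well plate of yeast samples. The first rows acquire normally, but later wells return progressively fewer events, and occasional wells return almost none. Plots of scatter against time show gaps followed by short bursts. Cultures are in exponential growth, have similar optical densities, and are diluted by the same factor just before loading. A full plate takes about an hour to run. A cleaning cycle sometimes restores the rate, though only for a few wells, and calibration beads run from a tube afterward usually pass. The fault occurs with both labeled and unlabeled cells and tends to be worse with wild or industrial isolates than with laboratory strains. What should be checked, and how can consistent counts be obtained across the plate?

The likeliest cause is cells settling and flocculating in the wells, with clumps then partly blocking the probe. Settling explains the gradual decline, while transient clogs explain the gaps and bursts. Wild and industrial strains often flocculate strongly.

Examine a late well under the microscope, then pipette it vigorously and rerun it. Recovery implicates settling. Running a fresh plate in reverse will confirm whether the fault follows waiting time.

- Dilute into calcium-free PBS with 5 to 10 mM EDTA to disperse flocs, aiming for about a million cells per mL.
- Mix each well before sampling, and shake the plate every 6 to 12 wells. If the loader can't mix, load two or three rows at a time.
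- Sonicate persistent clumps briefly and filter through 35 to 40 µm mesh, remembering that filtering can bias counts against clumpy strains.
- Rinse between wells, and clean the probe thoroughly before starting.

If the fault persists, run beads across a whole plate, since tube mode may bypass the faulty part. Failure there points to probe height, air leaks or sampler tubing. Also leave enough volume to avoid drawing air during mixing.

For reliable counts, acquire a fixed volume, repeat one reference sample in every row, and rerun wells with gaps in their time traces.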